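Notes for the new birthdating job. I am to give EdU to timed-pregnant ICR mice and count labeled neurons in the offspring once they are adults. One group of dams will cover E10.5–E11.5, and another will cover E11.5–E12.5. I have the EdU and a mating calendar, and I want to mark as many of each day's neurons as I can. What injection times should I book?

Most people would inject every four hours on both days so that no cells slip through. But I need adults. In ICR mice, six injections at that spacing over E10.5–E11.5 let somewhat more than half the pups grow up, whereas frequent injections a day later, probably on the same timetable, leave almost all stillborn or abandoned. I might not find out until delivery, so survival has to set each day's schedule. I will book six four-hourly injections for the earlier group and four six-hourly injections for the later one, all intraperitoneal at 15 mg/kg.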